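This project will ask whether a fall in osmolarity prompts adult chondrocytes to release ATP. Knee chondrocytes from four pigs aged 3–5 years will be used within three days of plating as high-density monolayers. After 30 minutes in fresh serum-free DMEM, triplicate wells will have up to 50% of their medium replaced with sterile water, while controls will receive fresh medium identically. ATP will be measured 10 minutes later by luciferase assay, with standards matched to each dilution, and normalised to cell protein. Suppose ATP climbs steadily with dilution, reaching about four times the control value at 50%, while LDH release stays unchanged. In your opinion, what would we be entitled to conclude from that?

We could conclude that hypotonic dilution causes a graded rise in extracellular ATP from adult pig chondrocytes in short-term culture, most reasonably explained by release from intact cells.

The design deals with the main alternatives. Changing medium can itself release ATP, but the controls receive the same handling. Salt affects luciferase, but the standards match each dilution. Normalising to protein allows for differences in cell number, and unchanged LDH argues against the water simply bursting cells.

Water also dilutes calcium and magnesium, and their removal can promote ATP release. Here, however, calcium falls only from about 1.8 to 0.9 mM, well above the very low levels usually used to provoke that response. Osmolarity meanwhile drops from roughly 320 to 160 mOsm/L, a strong swelling stimulus and much the likelier cause of a fourfold rise.

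Provided the trend holds across the four pigs, which are the independent replicates, the result supports the hypothesis. The release pathway and the size of the response in intact cartilage would be questions for later work.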